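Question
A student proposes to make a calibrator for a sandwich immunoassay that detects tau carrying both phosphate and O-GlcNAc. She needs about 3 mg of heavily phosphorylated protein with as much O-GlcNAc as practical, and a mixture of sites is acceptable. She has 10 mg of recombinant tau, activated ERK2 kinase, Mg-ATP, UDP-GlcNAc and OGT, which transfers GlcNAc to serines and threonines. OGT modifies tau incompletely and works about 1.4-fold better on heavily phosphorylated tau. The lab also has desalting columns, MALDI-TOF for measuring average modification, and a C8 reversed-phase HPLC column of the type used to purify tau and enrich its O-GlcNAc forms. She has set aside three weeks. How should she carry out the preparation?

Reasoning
The tempting order is ERK2 first, since OGT then works 1.4-fold better. But she has 10 mg and needs only 3, so let's see what spending that surplus on enrichment buys.

Suppose, just for scale, that OGT modifies 30% of plain tau. Phosphorylating first would raise that to about 42%. Alternatively, if she glycosylates plain tau, recovers 8 mg and keeps the best 4 mg from the column, that pool could contain up to 2.4 mg of modified protein, or 60%. Decent enrichment beats the enzymatic advantage.

Could she have both? That needs the C8 column to resolve O-GlcNAc forms after phosphorylation. One small sugar shifts the retention of such a large protein only slightly, which is useful when the starting material is uniform. ERK2, going by limited experimental evidence on tau, fills a dozen or more sites to varying degrees. That spread of species would probably smear the peak more than the sugar shifts it, leaving her with little enrichment.

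Would putting the sugar on first obstruct the kinase, then? They may compete at a few residues, but one or two sugars should leave most ERK2 sites available, and mixed sites are acceptable. Solvent damage is also unconvincing, because tau is disordered and ordinarily tolerates reversed-phase purification and freeze-drying. Yield is tighter, although 4 mg at 80% subsequent recovery still meets the target, and the poorly modified fractions can go through OGT again.

So I'd have her glycosylate, enrich and phosphorylate last. In week one, she treats all the tau with OGT and UDP-GlcNAc, collects narrow C8 fractions and uses MALDI to find the richest. In week two, she recycles the poorer fractions and pools the best 4 mg or so. She then dries it, exchanges it into kinase buffer and runs ERK2 with excess Mg-ATP. Week three covers removing the kinase, desalting and estimating phosphate from the additional mass shift.

I'm fairly confident in that order, though the size of its advantage depends on her column's resolution.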